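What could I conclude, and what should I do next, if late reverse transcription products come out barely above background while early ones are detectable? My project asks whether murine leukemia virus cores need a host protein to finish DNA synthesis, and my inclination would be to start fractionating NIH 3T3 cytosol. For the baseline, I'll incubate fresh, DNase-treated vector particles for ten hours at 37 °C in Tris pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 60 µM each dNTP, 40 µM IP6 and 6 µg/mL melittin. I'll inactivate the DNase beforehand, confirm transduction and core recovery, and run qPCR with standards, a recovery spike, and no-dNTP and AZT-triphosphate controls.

A particle first passes through DNase treatment and inactivation. Damage there would show as lost transduction in the treated stock, while surviving plasmid would appear in the no-dNTP control. Standards and the spike cover poor amplification and extraction losses. Early products that depend on dNTPs and fall with AZT-triphosphate would therefore show that substrates reach an active polymerase in at least some particles.

Once melittin opens the envelope, the core's small molecules exchange with the buffer, and it must sit at 37 °C for hours. Early DNA requires only a short stretch of synthesis. Late DNA requires two strand transfers and thousands of additions, with enzyme and template held together throughout. A capsid that opens prematurely could thus give early products and almost no late ones. Recovering cores at the outset would not show that they survive this wait.

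In a cell, the same core would meet tens of micromolar IP6 alongside millimolar ATP and other ribonucleotides, which bind much of the magnesium and may also affect the capsid as polyanions. Here it meets 40 µM IP6, only 0.24 mM total nucleotide and about 3 mM free magnesium, which can complex the IP6. The concentration looks physiological, but it may be insufficient to stabilize this capsid in this buffer. Substrate exhaustion is much less plausible, since 60 µM of each dNTP vastly exceeds what the templates could consume.

This risk carries straight into fractionation. Cytosol supplies IP6, nucleotides and magnesium buffering together, so it could rescue synthesis without contributing any specific protein. The weak late signal would establish only that completion is inefficient under these conditions.

The next step should be one IP6 titration, from 40 µM to about 1 mM, with and without a physiological ribonucleotide mixture, scored by the ratio of late to early products. If a defined condition gives efficient completion, adopt it and conclude that no added host protein is required in vitro. If none does, test cytosol in the best buffer, and fractionate only if its rescue is protease-sensitive.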